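A hasty observer might decide that MC3T3-E1 bone precursor cells are permanently stressed, since untreated cultures show a stress signal, Xbp1 splicing, on the afternoon of seeding. In fact replating provokes it, possibly by stretching membranes, and it fades within a day.

Primary blood vessel cells can likewise seem inherently poor at expressing added genes. They probably detect the delivered DNA as foreign and suppress it, and briefly inhibiting that defence raises expression. In both cases, the procedure seems to create the apparent trait.

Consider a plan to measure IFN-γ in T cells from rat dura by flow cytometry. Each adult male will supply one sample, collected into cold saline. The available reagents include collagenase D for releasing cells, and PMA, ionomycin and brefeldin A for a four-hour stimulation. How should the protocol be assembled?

If cells are extracted just before they must work, their performance may reflect the extraction. Digestion corresponds to replating or DNA delivery, and could leave so few survivors that a real response is missed.

For mouse dura, one laboratory reports substantially better viability when tissue is stimulated intact and digested afterwards. The benefit is unquantified, and in the thicker rat membrane it is only a suspicion. Try four hours of whole-tissue stimulation followed by 30 minutes of digestion, alongside the reverse order on matched duras. Compare viability, absolute live CD4 counts and cytokine signal above an intact control given only brefeldin A. Adopt stimulation first if it saves cells while retaining signal.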